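Does your mutant lack only what you ordered it to lack? A standard variant of the yeast complex that recognizes replication origins is used to switch off ATP hydrolysis. In demanding buffers it also loses the boost that ATP gives to DNA binding, making hydrolysis seem more necessary than it is. Any tool can mislead like this when its supposedly spared activities go unchecked.

Consider this request to our imaging facility.

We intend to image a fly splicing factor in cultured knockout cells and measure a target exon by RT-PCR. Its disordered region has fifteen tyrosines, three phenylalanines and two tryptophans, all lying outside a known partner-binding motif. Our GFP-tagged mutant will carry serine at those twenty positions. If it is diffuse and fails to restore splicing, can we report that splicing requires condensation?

The claim rests on one variant being selective. Residues often have more than one use, however, and unintended losses get added to the intended one. Condensation stands where hydrolysis did, while any other job of these aromatics would be the overlooked DNA binding. We suspect the design would overstate the need for condensates, and our images could not rule that out.

The precedent is TDP43, where preserving the conserved helix does not preserve splicing. Two nearby tryptophans support exon skipping but are dispensable for droplets, whereas replacing only phenylalanines with serine blocks condensation and largely spares splicing.

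Your protein's expendable type may differ. Start by changing only its commonest aromatic, tyrosine, to serine, and go further only if condensates remain. Mutate the phenylalanines and tryptophans separately, and compare all variants at matched nuclear concentrations. One diffuse variant that still splices would argue against the requirement, even if broader mutants fail.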